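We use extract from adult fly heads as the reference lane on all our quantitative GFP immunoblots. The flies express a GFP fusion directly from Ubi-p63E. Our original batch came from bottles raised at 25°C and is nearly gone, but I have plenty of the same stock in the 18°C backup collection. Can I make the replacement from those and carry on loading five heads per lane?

Raise the replacement flies at 25°C. Protein driven by Ubi-p63E can rise at 18°C, whereas GAL4/UAS output generally falls. Your backups, like larvae grown cool for polytene spreads, might therefore carry extra protein, making every later sample look too low. That behavior is known for co-expressed MSL1 and MSL2 at 86Fb and is untested for your fusion. If you must use the backups, blot twofold dilutions of both batches together. Calculate R = (GFP/loading control in the new batch)/(GFP/loading control in the old), and multiply new sample-to-reference ratios by R, keeping loading normalized.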